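A developmental biologist would ordinarily take Foxl2 without Sox9 as the signature of an ovarian granulosa cell. During sex reversal in fetal mice, however, an enlarged group of supporting-like cells shows the same combination, and the gonad seems to contain more granulosa cells than it has.

Counts of innate lymphoid cells go wrong similarly. Their Rorc reporter also lights up T cells, which escape exclusion when they display little receptor. Both rules admit a population that they were never meant to describe.

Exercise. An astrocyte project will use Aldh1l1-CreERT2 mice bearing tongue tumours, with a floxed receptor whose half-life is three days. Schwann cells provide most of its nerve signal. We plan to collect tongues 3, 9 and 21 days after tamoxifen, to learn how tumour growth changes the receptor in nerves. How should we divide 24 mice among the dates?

Solution. Before dividing, notice that the plan takes a marker's exclusivity for granted in another organ and a diseased state. Such moves bring overlooked cells within its reach. Aldh1l1 is our selection rule, astrocytes are the intended cells, and Schwann cells match the supporting-like cells or T cells. Because they are altered rather than merely miscounted, their receptor will decay after induction, mimicking suppression by the growing tumour.

Aldh1l1 is detected in S100-positive Schwann cells of tumour-bearing tongue, and the driver can significantly reduce a floxed protein in tongue nerves. Expect lower staining, although the size of the fall is unknown. Replace half the mutants with tamoxifen-treated, tumour-bearing Cre-negative littermates, giving four of each genotype per date. Read the natural time course from the Cre-negative mice. Check the driver by co-staining for Aldh1l1 and S100, and by comparing genotypes within independently outlined nerves, with one average per mouse.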